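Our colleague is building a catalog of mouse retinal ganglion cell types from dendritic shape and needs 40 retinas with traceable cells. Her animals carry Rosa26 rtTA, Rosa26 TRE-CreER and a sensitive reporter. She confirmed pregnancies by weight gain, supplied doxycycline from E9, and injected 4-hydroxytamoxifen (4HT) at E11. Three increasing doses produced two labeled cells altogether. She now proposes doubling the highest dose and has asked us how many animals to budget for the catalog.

The usual approach is to induce CreER shortly before it is needed and raise 4HT until cells appear, but this assumes that the promoter still responds. An idle Tet-responsive promoter can lose inducibility early in development, probably through epigenetic silencing. With these alleles, starting doxycycline after about E5 leaves few or no labeled cells, and extra 4HT cannot activate protein that was never made. Her present yield is therefore no basis for a budget. She should run a new pilot.

1. Date pregnancies by plug and **start doxycycline around E3**, within E2–E4. This change matters most. Weight gain comes too late, and exposure from conception permits some recombination without 4HT.
2. Supply 1 mg/mL in drinking water until a day after the injection. This is a reasonable first choice, though not an established optimum.
3. Give one intraperitoneal 4HT injection at E10–E12, varying the dose between dams while holding doxycycline fixed.
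4. Add doxycycline-only litters to measure background, and positive controls given doxycycline from conception plus 4HT.
5. Score each retina as blank, sparse (1–50 cells) or denser, and select the regimen giving the most traceable retinas.
6. If retinas stay blank, verify the start date before raising 4HT, remembering that even early starts sometimes fail. If background controls are labeled, reduce doxycycline or start nearer E4.
7. Collect at least N/p retinas across several litters, where N is the number required and p is the pilot's usable fraction. Expect about a third to be blank even on a good regimen. If half prove usable, she needs 40/0.5 = 80 retinas.
8. Inspect patches cautiously. They may reflect early clones that stayed inducible, so a patch need not represent one recombination event.

The window is approximate, and silencing is an inference. Keeping one E9 group would check the timing effect in her colony. Any change of reporter requires recalibration, since sensitivities can differ a thousandfold.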